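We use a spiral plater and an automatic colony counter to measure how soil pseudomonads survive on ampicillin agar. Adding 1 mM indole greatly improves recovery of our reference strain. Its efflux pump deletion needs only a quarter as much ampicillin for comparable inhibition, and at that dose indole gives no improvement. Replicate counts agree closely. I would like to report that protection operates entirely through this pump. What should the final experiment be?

Make it an indole dose response for each strain. Your counter measures the effect at 1 mM precisely, but deleting the pump may have moved protection to another concentration. Efflux mutants can need less indole than their parents. That evidence is qualitative and chiefly from P. aeruginosa, so test both directions.

Keep your matched ampicillin doses. Pour plates with and without the drug at 0, 0.1, 0.25, 0.5 and 1 mM indole. Bag each concentration separately to contain the vapour, and count at 24 hours. At each concentration, divide the count with ampicillin by the count without it. Protection is the log10 of that fraction minus the corresponding value without indole. Record blank plates as detection limits, and note any inhibition by indole itself.

If nothing appears, add 0.05 mM, 2 mm being impractical only if growth suffers, so include 2 mM when tolerated, and try nearby ampicillin doses. Retest stray colonies after growth without either compound to exclude stable resistance.

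Repeatable protection at any concentration disproves "entirely". A flat curve that complementation restores supports a requirement over your tested range.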